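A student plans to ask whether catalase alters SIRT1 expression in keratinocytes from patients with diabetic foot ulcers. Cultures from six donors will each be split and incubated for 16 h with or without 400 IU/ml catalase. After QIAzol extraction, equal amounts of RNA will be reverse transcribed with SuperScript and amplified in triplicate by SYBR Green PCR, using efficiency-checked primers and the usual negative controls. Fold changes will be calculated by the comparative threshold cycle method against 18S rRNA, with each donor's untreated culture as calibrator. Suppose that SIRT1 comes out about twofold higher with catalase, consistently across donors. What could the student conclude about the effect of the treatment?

Let's start with what the instrument sees. SYBR Green reports double-stranded DNA, so a twofold increase means that SIRT1 product crosses the threshold about one cycle earlier relative to 18S. Primer dimers or genomic DNA could add signal, but the usual no-template and no-reverse-transcriptase controls would reveal them.

Now suppose SIRT1 had not changed at all. Could we get the same result from a shifting reference? We would need catalase to halve the 18S signal in every donor. However, we put equal amounts of total RNA into each reaction, and most of that RNA is ribosomal. The 18S fraction has little room to change, and halving it in 16 h would take something like gross RNA degradation, an unlikely response to removing peroxide. We would also see the raw 18S threshold come about one cycle later in treated samples, which is easy to check in the existing data.

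Could diabetes itself alter the reference? Each donor is compared with their own untreated cells, so any baseline difference cancels. With no treatment effect, we would expect ratios scattered around one.

The student can therefore conclude that 16 h with 400 IU/ml catalase raises SIRT1 mRNA about twofold in cultured keratinocytes from these patients' ulcers. Peroxide removal is a plausible explanation, although the mechanism and any change in SIRT1 protein or activity would need separate measurements.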